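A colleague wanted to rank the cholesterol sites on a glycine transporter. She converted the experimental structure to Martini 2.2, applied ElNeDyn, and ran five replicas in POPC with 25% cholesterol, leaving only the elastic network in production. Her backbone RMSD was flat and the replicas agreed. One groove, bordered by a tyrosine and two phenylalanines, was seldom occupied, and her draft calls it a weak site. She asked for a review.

That conclusion is premature. The network holds backbone beads, so an inward-facing ring can swing into the membrane and obstruct the groove in every replica without disturbing RMSD. Measure each ring's distance to a core backbone bead and compare it with the mapped atomistic structure. If one stays outward although experimental structures and atomistic simulations keep it inward, restart from the correct orientation and restrain that distance through equilibration and all of production. Report both occupancies. How often such flips occur is unknown, and if the rings stayed put, the site may really be weak.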